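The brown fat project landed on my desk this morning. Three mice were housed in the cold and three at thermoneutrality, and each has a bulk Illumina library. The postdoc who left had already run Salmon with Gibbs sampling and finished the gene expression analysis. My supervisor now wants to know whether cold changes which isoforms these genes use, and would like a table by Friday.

Most people would reach for a dedicated usage package such as satuRn. With three animals a side, though, its empirical P-values will probably yield nothing, and I couldn't interpret that as an absence of switching. The rewritten diffSplice should find much more while keeping false discoveries in check.

It needs the right input. Reads shared among isoforms make the estimates noisier than ordinary counts, so after catchSalmon I'll take `catch$counts / catch$annotation$Overdispersion`. Next come a DGEList with gene IDs, filterByExpr, normLibSizes, glmQLFit, diffSplice on the temperature coefficient, and topSplice. I need edgeR to be at least 4.6.

I mustn't overwrite the original matrix. The divided one suits limma and gene-level DEXSeq too, but satuRn ranks worse on it and should get the raw estimates. DRIMSeq overcalls on both, so I'll skip it.

The support comes from the developers' simulations, and not every lab agrees. Before Friday I'll plot biological coefficient of variation against abundance for both matrices, looking for ambiguous transcripts to settle onto the curve and for the prior degrees of freedom to climb.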